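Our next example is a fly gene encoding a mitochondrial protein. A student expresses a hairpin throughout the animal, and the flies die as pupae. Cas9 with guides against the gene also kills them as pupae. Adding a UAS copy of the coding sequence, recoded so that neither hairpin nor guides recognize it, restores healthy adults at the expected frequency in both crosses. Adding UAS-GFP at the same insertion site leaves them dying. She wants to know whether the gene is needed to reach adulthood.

Look first at the rescue, because it carries the conclusion. The reagents are still present, and supplying the gene's product is enough to save the animals. The GFP cross tells us that an extra UAS construct has not simply diluted GAL4 and weakened the treatment.

When would we worry? Suppose she had only the two lethal crosses. Death is a very general outcome, and a hairpin and a set of guides can each cause it by a different side effect. We would then ask for germline nulls and, if those were healthy, test the reagents in them. But damage unrelated to the target should persist when the target's product is restored, and her lethality disappears.

So she proceeds in the normal way. She counts adults of each genotype across replicate crosses, divides by the number of control siblings, and compares the rescued and GFP groups with confidence intervals. She then reports that the gene is required for survival to adulthood under these conditions. A null would be useful later, but this claim need not wait.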